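Centrifugation measures clustering of the enzyme CaMKII by collecting clusters in a pellet. A spin suited to its alpha form leaves most beta clusters suspended, probably because they are smaller or looser, so beta seems not to cluster.

Calibrated filaments measure the force at which a rat withdraws. A set chosen for paws often stops short of what the chin needs while the rat is feeding, so a working sense can go unrecorded.

Both tests borrow their strength from an easier target.

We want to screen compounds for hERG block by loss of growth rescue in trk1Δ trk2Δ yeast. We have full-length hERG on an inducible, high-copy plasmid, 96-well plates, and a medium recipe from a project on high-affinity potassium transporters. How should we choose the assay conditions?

This recipe also comes from a stronger performer, and anything below its own threshold looks inert.

| Test | Suits | May miss |
|---|---|---|
| Moderate spin | Alpha | Beta |
| Light filaments | Paw | Chin |
| Low potassium | Transporters | hERG |

Without rescue, blockers would have no growth to suppress. hERG can rescue at about 5–10 mM KCl yet fail at the customary 1 mM or less. Laboratories differ on this, so check it, remembering that excess potassium lets the host grow unaided.

Titrate hERG and empty vector from 0 to 100 mM, including 5, 7.5 and 10 mM, for four to five days at room temperature. Screen where their growth rates differ most, just below the concentration at which empty vector starts growing.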